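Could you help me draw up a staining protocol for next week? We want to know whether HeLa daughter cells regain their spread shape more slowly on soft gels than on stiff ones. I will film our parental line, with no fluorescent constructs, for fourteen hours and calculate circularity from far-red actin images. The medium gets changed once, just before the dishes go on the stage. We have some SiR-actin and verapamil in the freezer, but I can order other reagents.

Most people would use those two freezer reagents, and they could change your cells' shape regardless of the gel. SiR-actin binds tightly and stabilises filaments. Together with verapamil it can make HeLa cells bleb in an hour or less, and even alone, 100 nM can cause blebs and aggregates over six hours. Going down to 30 nM leaves you with faint staining. Blebs should lower circularity by lengthening the outline, which you could mistake for early spreading.

Here is what I would do.

1. Order SiR-XActin. This is the change that matters most. It is a different compound, with roughly 100-fold weaker binding, and it labels HeLa cells evenly while interfering less with actin.
2. Make it up at 1 µM in culture medium. The working range is 0.5–1 µM, and you can leave the verapamil in the freezer.
3. Give the cells about two hours in it at 37°C.
4. Use medium with the same probe concentration for your final change, and never rinse with plain medium. The label comes off fast, whereas in its continued presence the signal can hold for more than a day.
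5. Before the real experiment, run all sixteen hours on both gels at 0.5 and 1 µM, with solvent-only dishes beside them. Settle on the lowest dose that outlines most cells you can see in transmitted light.
6. Use those transmitted-light images to compare blebbing and circularity with the controls. Then check the far-red images for aggregates or thickened fibres.

Expect a short burst of polar blebs at anaphase. Be suspicious if cells bleb all through rounding or widely in interphase, even when they divide on schedule.

Please keep the pilot, because this advice rests on the developers' largely descriptive evidence, and they did not measure the effect on circularity. Your SiR-actin will still be useful for fixed samples.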